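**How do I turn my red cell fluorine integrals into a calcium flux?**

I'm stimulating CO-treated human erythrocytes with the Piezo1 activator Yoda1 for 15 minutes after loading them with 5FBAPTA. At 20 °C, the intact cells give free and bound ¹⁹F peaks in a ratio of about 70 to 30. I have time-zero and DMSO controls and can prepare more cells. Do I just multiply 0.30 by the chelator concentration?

**Best answer**

Rerun the measurement on washed, lysed cells at 37 °C, and add the broad peak near 7.3 ppm to your bound signal. It is believed to be calcium-bearing chelator attached to protein, and at your temperature it blends into the baseline. Expect very roughly half the area of the 5.8 ppm peak, which would turn your 30/100 into 45/115, or 39%.

Use calcium-free saline for the wash so that external calcium and leaked chelator are gone before you freeze and thaw. Allow full relaxation, go easy on baseline correction, and fit free (F), bound (B) and broad (P) areas. Your fraction is then (B + P)/(F + B + P).

Multiply that by chelator per liter of cells, measured with a potassium salt spike. Take off the time-zero value, divide by 15 minutes, and compare the resulting net flux with DMSO.

Don't adopt my 39%, because the evidence behind that proportion is sparse. Run your own lysate warm and cold, and check that an ionophore boosts P. Until then, treat 0.30 as a likely minimum.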